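It seems only sensible to a molecular simulator that a curve-fitting program should be told the noise level, since sampling error can be measured. But that leaves no room for flaws in the model. Obliged to treat the remaining scatter as real, the program puts spurious bumps into the free energy curve.

A student of appetite, just as sensibly, divides the pause after a meal by the meal's size. This forces the relation through zero, although animals have a baseline wait and food left from earlier. Small meals come out looking remarkably filling. Both methods forbid something real, which then surfaces under another name.

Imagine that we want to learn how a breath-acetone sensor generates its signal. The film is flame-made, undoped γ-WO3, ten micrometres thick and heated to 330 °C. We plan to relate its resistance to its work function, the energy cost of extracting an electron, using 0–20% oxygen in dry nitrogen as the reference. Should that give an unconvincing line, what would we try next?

Our calibration forbids something too. It lets oxygen change band bending, the surface barrier to current, but not electron affinity, the part of the work function sensitive to surface dipoles. Like the neglected model error or baseline wait, any such change would surface elsewhere, here as an affinity shift blamed on acetone. Trimming awkward points would merely select the size and sign of that artefact.

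For this material, the oxygen relation really can reverse direction. Oxygen sticking as molecules instead of ions may be responsible, though that is unproven. And whereas the simulator can free a noise term, and the appetite researcher an intercept, we need a separate series.

First run tin dioxide, which behaves conventionally, to check the instrument. If it passes, publish the tungsten oxide's oxygen points without a line. Then hold oxygen constant and raise acetone in dry air from below 1 ppm to about 50 ppm. This can still give a straight plot, and the better guide to the signal's origin. Fit ln(R/R_air) = Δφ/(mkT), where R is resistance, Δφ the work function change and kT 52 meV. An m near one is consistent with barrier control, while one far below suggests that band bending alone is insufficient.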